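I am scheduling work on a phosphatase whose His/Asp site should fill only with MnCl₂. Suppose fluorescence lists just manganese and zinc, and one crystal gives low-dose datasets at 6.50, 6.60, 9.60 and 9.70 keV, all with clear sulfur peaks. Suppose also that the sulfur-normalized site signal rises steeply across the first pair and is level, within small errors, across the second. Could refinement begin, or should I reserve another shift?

Unequal noise between datasets often distorts peak heights, but normalizing to clear sulfur peaks deals with that.

What makes me pause is an identity that matches the bottle you opened, since such answers are easily accepted with the alternatives untested. A site that needs manganese salt can contain mostly adventitious zinc, probably because zinc binds more strongly, and still respond at the manganese edge.

For that to mislead you, zinc must sit at the site itself, where it would raise the signal between 9.60 and 9.70 keV. Your supposed data are good enough to show such a rise, and show none. The steady signal there is what manganese gives. Fluorescence reports zinc anywhere in the illuminated sample, so it does not contradict this, and it lists no further competitor.

On that outcome, you need no extra shift. Model manganese alone, refine its occupancy and B-factor as usual, and include the four normalized peak values in your report.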